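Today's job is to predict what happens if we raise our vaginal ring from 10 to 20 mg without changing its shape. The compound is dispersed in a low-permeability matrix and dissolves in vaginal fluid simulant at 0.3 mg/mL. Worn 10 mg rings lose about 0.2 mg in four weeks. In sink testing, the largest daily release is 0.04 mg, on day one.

Low solubility makes me pause, since extra loading stops helping once release is fast enough to saturate vaginal fluid. But even 0.5 mL would hold 0.15 mg of this compound. Our fastest day supplies about a quarter of that before allowing for any absorption, and later days supply far less. A 1.4-fold increase still leaves ample room, so diffusion through the polymer remains limiting. I'll scale by the square root of loading as usual: 0.2 × √2 gives about 0.28 mg over four weeks.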